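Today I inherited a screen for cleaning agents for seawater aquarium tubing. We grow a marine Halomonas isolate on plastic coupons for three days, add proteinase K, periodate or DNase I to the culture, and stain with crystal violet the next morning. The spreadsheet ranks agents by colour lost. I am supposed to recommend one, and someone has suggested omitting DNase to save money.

I'll keep DNase in. DNA can hold an established film together, and salinity alone is too weak a reason to write the enzyme off. If it does nothing, I'll check whether it digests added DNA in our spent medium.

The ranking worries me more. Colour is roughly attached mass times dye uptake per unit mass. Protease or periodate might open up the film while leaving it stuck, giving a darker coupon with no additional fouling. The evidence for that is limited and may not carry over to Halomonas, so I need to check here.

I'll replace "colour lost" with R = (treated − treated blank) / (buffer control − control blank), using cell-free coupons as blanks and keeping values above one. Controls must contain every stock ingredient, especially detergent. I'll also stain starting coupons and photograph coverage before extracting dye.

Any darker group gets confocal biovolume measurements on parallel coupons. Unchanged or reduced volume would implicate dye binding, while increased volume would suggest growth or better retention. Then I can rank the cleaners.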